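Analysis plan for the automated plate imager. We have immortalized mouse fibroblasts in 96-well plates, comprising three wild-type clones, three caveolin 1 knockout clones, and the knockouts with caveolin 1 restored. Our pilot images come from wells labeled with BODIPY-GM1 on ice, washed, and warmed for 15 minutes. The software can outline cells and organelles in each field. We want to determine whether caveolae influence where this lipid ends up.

The primary comparison will use sustained loading. Caveolae bud slowly, so other routes probably dominate early uptake, and the pilot could miss a defect that takes hours of lipid excess to emerge. Extending its chase would supply no more lipid.

1. Keep 5 µM albumin-complexed BODIPY-GM1 in the wells for 3 hours at 37 °C.
2. Wash and chase without probe for 1 hour at 37 °C, adding 20 nM LysoTracker Deep Red near the end. Image live.
3. Divide each cell's background-corrected BODIPY intensity within the LysoTracker mask by its whole-cell intensity. Estimate chance overlap by shifting one channel more than a punctum's width.
4. Summarize by clone, with cold-binding and 15-minute wells as controls in which genotypes should match.

We expect a Golgi-like pool in wild-type cells and lysosomal puncta in knockouts, reversible by restoring caveolin 1. Thin-layer chromatography and a cathepsin substrate will check for altered metabolism or lysosomal function. The evidence is largely qualitative and varies between laboratories, so confirm the pattern in these clones. It may not apply at normal lipid loads.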